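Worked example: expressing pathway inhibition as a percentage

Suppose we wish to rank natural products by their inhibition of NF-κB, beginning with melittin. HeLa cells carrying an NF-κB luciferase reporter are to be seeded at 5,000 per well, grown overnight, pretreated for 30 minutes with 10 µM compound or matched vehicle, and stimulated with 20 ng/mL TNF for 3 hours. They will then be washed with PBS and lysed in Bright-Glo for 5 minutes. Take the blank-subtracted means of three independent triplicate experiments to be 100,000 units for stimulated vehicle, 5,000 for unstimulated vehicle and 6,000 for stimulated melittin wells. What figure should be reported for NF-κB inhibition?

The usual calculation expresses the lost signal as a fraction of the TNF-induced window: (100,000 − 6,000)/(100,000 − 5,000), or 98.9%. This measures pathway inhibition only if the treated wells still contain comparable numbers of functioning cells.

Melittin, however, is a membrane-lytic peptide that typically kills cultured mammalian cells at roughly 1 to 5 µM. Here, only 5,000 seeded cells face 10 µM, about 28 µg/mL, for three and a half hours. Serum may offer some protection, but extensive lysis is likely, much of it before TNF is added. Ruptured cells cannot make luciferase, and the PBS wash removes leaked enzyme and detached cells. Killing about 94% of the cells would produce the entire result with no inhibition in the survivors. A reading close to the unstimulated value therefore offers no reassurance, and vehicle controls cannot reveal the problem.

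No NF-κB inhibition figure should be reported, and melittin should not be ranked on these data. The apparent 99% is a loss of induced reporter signal, most likely caused by cell lysis. A usable figure requires a dilution series extending well below 1 µM, with parallel viability or LDH-release measurements and a constitutive reporter, calculating inhibition only where the cells remain intact.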